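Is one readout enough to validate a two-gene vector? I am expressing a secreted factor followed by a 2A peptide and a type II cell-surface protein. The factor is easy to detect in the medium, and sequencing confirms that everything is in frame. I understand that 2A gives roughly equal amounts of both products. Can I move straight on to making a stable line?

Not yet, because your arrangement can secrete normally while putting almost none of the type II protein on the surface. By default, encode the membrane protein first, with its native anchor and no stop codon, followed by 2A and the factor with its signal peptide. You will gain a short extracellular tail, but losing display is the greater danger. How widely this holds is uncertain, as the evidence covers only one protein pair. Before committing, compare both arrangements with co-transfected single-gene plasmids, using live-cell flow cytometry as well as your secretion assay.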